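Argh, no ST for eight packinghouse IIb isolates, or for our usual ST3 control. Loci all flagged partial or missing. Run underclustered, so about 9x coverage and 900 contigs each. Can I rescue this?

You'll probably need to resequence. At 9x, assemblies break within the MLST loci, and the failed ST3 control points to the run.

If the libraries look good, requantify by qPCR, check fragment size and loading calculations, and reload, using fresh NaOH if your protocol calls for it. Aim for 50x, about 150 Mb per isolate, and merge with the existing reads. Remake any weak or dimer-heavy libraries.

Meanwhile, try calling alleles directly from reads with SRST2 or stringMLST. If the control returns ST3, treat calls with all seven loci well covered as provisional, but don't trust novel alleles or attempt cgMLST.

If another run is weeks away, Sanger sequencing the seven loci will give you firm STs.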